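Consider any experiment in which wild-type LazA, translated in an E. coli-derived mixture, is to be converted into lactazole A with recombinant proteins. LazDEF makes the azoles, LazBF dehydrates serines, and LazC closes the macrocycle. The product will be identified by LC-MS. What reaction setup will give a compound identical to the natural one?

Each dehydration removes 18 Da, so a doubly charged macrocycle appears near m/z = 701.20 − 9n, where n counts dehydrations beyond the native number.

Given preformed azoles and no LazC, LazBF mainly dehydrates all five free serines. Native lactazole A retains Ser4, so later cyclization gives n = 1, or 692.20. Given preformed azoles with LazC accompanying the dehydratase, Ser10 is missed, giving n = −1, or 710.20. Starting everything together gives n = 0, with less than 1% of these neighbors.

Therefore, mix 2.5 µL of precursor with 12.5 µL containing LazB/C/F (each 2 µM), LazD/E (each 1 µM), Streptomyces tRNA-Glu and synthetase (10 and 1 µM), 5 mM ATP, 10 mM MgCl2, 1 mM DTT and 50 mM Tris, pH 8.0. Allow around 16 hours at 25 °C.

What makes n depend on timing? Possibly cyclization cuts dehydration short, and perhaps an adjacent oxazole also makes Ser10 sluggish. Whatever the cause, start all the components together, and accept the 701.20 peak once its retention and fragmentation match authentic material.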